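Picture an agar plate without a single colony. It contains the oxidant diamide at a dose that the same Bacillus would outgrow in a flask. In liquid, the cells probably consume the chemical between them, while on agar it keeps diffusing towards each lonely cell.

Now picture copper granules cleaning sulfur out of a solvent extract. Experience with fine copper powder says that certain pesticides will be destroyed, yet with coarse, rinsed granules they largely survive, probably because less metal is exposed. One forecast is too hopeful and the other too gloomy. Each leans towards the setting it came from.

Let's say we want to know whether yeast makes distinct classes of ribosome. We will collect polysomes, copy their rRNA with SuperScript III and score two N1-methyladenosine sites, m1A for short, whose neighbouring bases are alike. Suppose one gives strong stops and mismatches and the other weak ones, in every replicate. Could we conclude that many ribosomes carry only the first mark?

Notice that we'd be letting one case define the response for another, and so predicting more resemblance than there may be. The strong site is our flask, or our powder. It teaches us that a methyl group usually disturbs the enzyme. But at the second site, the enzyme may slip past and put in the right base, with RNA structure the suspected influence. Those ribosomes would be scored as missing a mark that they possess, and our new class could be imaginary.

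So we couldn't conclude it. Two m1A sites with similar neighbours can be equally methylated and look very different, and matching synthetic templates won't reliably calibrate them. Take some of that same polysomal RNA, isolate a fragment for each site, and do nucleoside LC-MS with an isotope-labelled standard. Multiply m1A/A by the adenosines in each fragment. Claim an excess of the first mark only if it stands clear of the roughly 10% error.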